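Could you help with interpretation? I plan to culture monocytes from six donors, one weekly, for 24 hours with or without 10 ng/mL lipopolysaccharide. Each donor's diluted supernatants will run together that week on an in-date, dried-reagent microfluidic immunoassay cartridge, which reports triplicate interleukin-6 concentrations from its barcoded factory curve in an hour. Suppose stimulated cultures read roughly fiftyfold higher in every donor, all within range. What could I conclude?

Your comparison is made within each cartridge, which matters when we consider the dried reagents. Antibodies or dye could lose activity or redissolve unevenly, and a factory curve wouldn't know. However, a weekly change in response affects both of a donor's supernatants and largely cancels in their ratio. Curvature could leave some error, but with properly stored, in-date cartridges I'd roughly expect tens of percent at most, nowhere near fiftyfold in six separate runs.

The liquids and surfaces could do other things too. Medium and serum can alter antibody binding, diluent changes that interference, and tubes and channels can adsorb interleukin-6, especially from dilute samples. Both arms share these materials, though, and protein-containing diluent limits losses. Lipopolysaccharide at 10 ng/mL, diluted further, has no plausible way to mimic that much cytokine in a sandwich assay. With readings in range and any different dilution factors accounted for, these effects are too small to explain your result.

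As for the cells, isolation, adherence to plastic and trace endotoxin in serum can all activate monocytes. That would raise your unstimulated baseline and tend to shrink the ratio. Lipopolysaccharide also changes adhesion and survival, but a fiftyfold difference in living cells within 24 hours is implausible, whereas strong induction of interleukin-6 through TLR4 is just what monocytes do.

You could conclude that lipopolysaccharide consistently increased the interleukin-6 accumulated over 24 hours, by roughly fiftyfold, in monocyte cultures from these six donors. Report the six paired, dilution-corrected concentrations and their ratios. Small differences in absolute concentration between donors could partly reflect the week or cartridge, but that doesn't weaken the stimulation result.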